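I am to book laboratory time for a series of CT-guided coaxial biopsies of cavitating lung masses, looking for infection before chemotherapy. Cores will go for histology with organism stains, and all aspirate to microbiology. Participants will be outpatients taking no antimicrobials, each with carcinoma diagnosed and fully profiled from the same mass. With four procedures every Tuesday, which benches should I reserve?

Suppressed cultures would be the obvious concern, but nobody will be on antimicrobials.

I notice that only one of two samples will be seen by a pathologist. That can lose diagnoses, because different samples miss different cases. In an undiagnosed lung mass, an aspirate cell block catches some cancers that cores overlook, and I would need to book processing for it.

However, that benefit requires a cancer still waiting to be found. These are already proven and profiled, and a tumor-free core would not undo the diagnosis.

The usual allocation stands. I'll reserve histology for four sets of cores with organism stains each Tuesday, and arrange same-day microbiology reception for four whole, unfixed aspirates. Those will need bacterial, fungal and mycobacterial culture, with tuberculosis PCR alongside wherever tuberculosis is plausible.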